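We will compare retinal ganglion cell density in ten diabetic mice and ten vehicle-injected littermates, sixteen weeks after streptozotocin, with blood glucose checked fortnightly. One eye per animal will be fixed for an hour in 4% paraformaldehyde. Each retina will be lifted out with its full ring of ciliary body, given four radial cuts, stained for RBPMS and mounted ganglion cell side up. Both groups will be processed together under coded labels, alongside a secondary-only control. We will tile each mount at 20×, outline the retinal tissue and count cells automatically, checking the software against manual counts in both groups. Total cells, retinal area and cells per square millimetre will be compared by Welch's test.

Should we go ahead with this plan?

The main question for a density comparison is whether tissue area could change while cell number does not. A mouse retina holds roughly 45,000 ganglion cells in about 15 square millimetres, so 5% linear shrinkage would raise density by around 10%, enough to mask a modest diabetic loss. However, you process both groups together and report total cells and area separately, which would expose that effect.

Keeping the ciliary body also looks harmless. It helps show that the far periphery is intact, and because you outline only retinal tissue, it stays out of the denominator. The ring could make the edge curl, but four radial cuts should relieve that. Tiling the whole mount avoids sampling error from the severalfold fall in density between centre and periphery.

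The cells average nearly 20 µm between centres and are readily resolved at 20×. Diabetes might dim RBPMS staining and cause undercounting by the software, but your coded manual checks in both groups address that. An hour of fixation is reasonable for this stain, and fortnightly glucose readings will identify animals in which induction failed.

Sensitivity is the real limit, although it is an acceptable one. If counts vary by 8 to 10% between animals, which is my assumption, ten per group gives about 80% power for a loss of 11 to 13%. The true loss at sixteen weeks could be smaller, so a nonsignificant result would not exclude mild damage. One eye per mouse keeps the observations independent, and Welch's test accommodates greater scatter among diabetic animals.

Yes, go ahead with the plan as written.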